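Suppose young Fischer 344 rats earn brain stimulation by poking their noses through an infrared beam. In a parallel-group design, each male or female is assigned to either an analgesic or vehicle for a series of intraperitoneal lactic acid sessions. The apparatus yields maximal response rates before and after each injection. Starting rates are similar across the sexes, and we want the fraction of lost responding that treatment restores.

Write the rate lost as L = D(c) × (1 − p), where D(c) is untreated depression at concentration c and p is protection. Baselines reveal nothing about D, and p can shrink under stronger challenges. Therefore, raise c gradually within each sex until untreated losses are similar and partial, then calculate p = 1 − L/D separately. Expect about 1.8% for females and 5.4% for males, but verify this, as laboratories differ. Subtraction hides lasting deficits, so confirm original baselines between sessions. Avoid 5.4% in females, where scant evidence suggests near-total suppression, incompletely reversed after two weeks.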